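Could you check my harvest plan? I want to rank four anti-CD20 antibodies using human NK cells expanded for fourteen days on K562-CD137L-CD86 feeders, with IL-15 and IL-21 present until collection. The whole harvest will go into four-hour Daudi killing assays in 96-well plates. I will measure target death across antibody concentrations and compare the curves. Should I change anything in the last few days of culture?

Your schedule is right for this job. Cells grown this way need a wash and 2–4 days without cytokines when they are headed for NOG-IL-15 mice, because otherwise the recipients lose weight a day or two after injection. All of yours will be used in plates, so there is no recipient to protect and that reason for resting does not apply. Keep IL-15 and IL-21 in through day 14, collect the cells into assay medium as usual, and run the four antibodies side by side.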